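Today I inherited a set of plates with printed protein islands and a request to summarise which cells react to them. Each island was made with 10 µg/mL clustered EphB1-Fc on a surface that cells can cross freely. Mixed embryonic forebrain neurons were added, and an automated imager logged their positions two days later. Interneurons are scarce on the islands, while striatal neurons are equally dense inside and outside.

I cannot call the striatal cells insensitive yet, because an island that repels one population may hold too little protein to stop another. I will print 50 µg/mL EphB1-Fc with 80 µg/mL clustering antibody next to 10 with 30, including matched Fc islands for both. For each cell type, I will divide inside density by the sum of inside and outside densities. A striatal score above 0.5, with neutral controls, would reveal missed accumulation. These amounts are only loosely established for stripes, so printed surfaces may need further titration.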